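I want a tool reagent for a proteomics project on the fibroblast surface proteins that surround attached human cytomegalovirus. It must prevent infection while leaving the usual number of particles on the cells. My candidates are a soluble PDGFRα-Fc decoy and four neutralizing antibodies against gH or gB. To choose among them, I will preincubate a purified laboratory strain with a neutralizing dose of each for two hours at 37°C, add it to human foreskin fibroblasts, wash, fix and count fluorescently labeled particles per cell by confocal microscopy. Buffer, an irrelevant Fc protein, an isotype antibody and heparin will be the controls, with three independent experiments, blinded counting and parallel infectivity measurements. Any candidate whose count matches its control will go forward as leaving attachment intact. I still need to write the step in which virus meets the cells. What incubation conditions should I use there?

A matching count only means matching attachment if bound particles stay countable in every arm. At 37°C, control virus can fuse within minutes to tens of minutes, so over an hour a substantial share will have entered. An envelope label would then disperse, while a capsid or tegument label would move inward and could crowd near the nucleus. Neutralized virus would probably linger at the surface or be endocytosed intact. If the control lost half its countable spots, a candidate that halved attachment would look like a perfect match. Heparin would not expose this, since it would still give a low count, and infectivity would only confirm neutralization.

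Chilling would stop entry, but would it still measure the attachment I need? Cytomegalovirus first tethers to heparan sulfate and then engages protein receptors, and that firmer binding may need warmth. My candidates target the glycoproteins involved in those later contacts. One could therefore leave tethering intact and match its control in the cold, yet let particles fall away at 37°C. Heparin would not warn me, since it shows only that I can detect lost tethering.

So I need warm binding, with entered particles kept countable. I will add the preincubated mixtures directly to cells at 37°C for a short, fixed period, say 20 minutes, then replace them with warm medium containing the same reagent. I will wash and fix about 100 minutes later, giving loosely held virus time to leave. A capsid label will survive fusion, and a low input will keep spots separate as I count surface and internal particles together through the whole cell. Only a candidate that matches its control on that warm total will go forward.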